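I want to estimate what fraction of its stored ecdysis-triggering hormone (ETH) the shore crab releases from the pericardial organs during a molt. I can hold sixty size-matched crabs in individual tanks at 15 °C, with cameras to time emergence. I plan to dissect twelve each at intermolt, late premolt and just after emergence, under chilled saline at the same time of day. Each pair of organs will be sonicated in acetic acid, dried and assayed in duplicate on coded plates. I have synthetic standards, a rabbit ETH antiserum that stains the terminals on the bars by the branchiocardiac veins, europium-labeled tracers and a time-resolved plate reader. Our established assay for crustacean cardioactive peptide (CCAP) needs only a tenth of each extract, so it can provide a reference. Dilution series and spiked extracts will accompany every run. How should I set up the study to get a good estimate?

My estimate will be one minus the ratio of ETH just after emergence to ETH in late premolt, so anything that removes peptide unequally between those groups will look like release. Intermolt is the wrong baseline because stores may build before the molt. Losses during sonication and drying worry me little, since they should be similar across stages, and spikes added before extraction and dilution series should expose differences in recovery or interference. Chilled saline should limit leakage during dissection.

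Spikes cannot account for ETH that never reaches the tube, though. The stained terminals lie on the bars by the branchiocardiac veins, close to where I will cut the organs free. In a soft, swollen, newly emerged crab, I could leave more of them behind and overestimate release. I don't know how large that risk is, but it would follow stage, so coded plates would not help.

Dividing by CCAP looks like a remedy, but CCAP itself very probably leaves these organs in a surge at ecdysis. If both stores fell by half, the ratio would suggest that no ETH was released. Its terminals may also be distributed differently, making it a poor guide to whether I recovered the bars.

ETH could also be replenished or degraded within the terminals. Prompt dissection should limit both, although what I measure remains net depletion. Hemolymph levels could support secretion, but would not give a fraction without clearance rates.

I will keep the three groups of twelve, using the spare crabs to cover failed molts, and calculate net depletion from ETH per organ pair, with a bootstrap interval across crabs. CCAP will be reported separately as evidence of the ecdysial surge, never as a denominator. In every crab, I will take the bars together with their adjoining vein openings, cutting to the same landmarks so the terminals reach the extract.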